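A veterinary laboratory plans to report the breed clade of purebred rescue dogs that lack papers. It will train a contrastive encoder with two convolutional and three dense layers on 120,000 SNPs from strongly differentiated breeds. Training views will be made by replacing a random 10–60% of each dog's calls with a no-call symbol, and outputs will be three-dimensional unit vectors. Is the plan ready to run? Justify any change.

The weak point is that the training copies lose information but never contain anything untrue, and the losses are plainly marked. Under those conditions, matching two copies probably requires only a memory for individual detail. The information about groups survives, but nothing obliges the learner to use it. This account is plausible and has not been tested.

In this plan the no-call symbol marks the losses, and tens of thousands of exact genotypes remain to identify each training dog. A rescue dog brings an unfamiliar combination. The laboratory should expect something like four times as many wrong clade reports as it need issue, and might mistake that for the limit of its SNP panel. The exact factor is uncertain, but raising the masking ceiling even to 99% does not remove the penalty.

The plan should therefore be changed so that unflagged one-allele flips are the main augmentation. For each view, a flipping rate is drawn uniformly between about zero and 0.99. At the markers selected, 0 and 2 become 1, while 1 becomes 0 or 2 with equal probability. No-calls are added afterward as a supplement. Before issuing reports, the laboratory should measure accuracy by classifying held-out dogs from their three nearest training neighbours.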